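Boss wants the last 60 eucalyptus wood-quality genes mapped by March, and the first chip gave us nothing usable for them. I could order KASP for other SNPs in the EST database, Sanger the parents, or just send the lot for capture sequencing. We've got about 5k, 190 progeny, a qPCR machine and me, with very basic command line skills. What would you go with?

I'd sequence the two parents first, then outsource KASP for SNPs you know will segregate. More untested EST SNPs are a gamble, especially in genes that came back monomorphic, since the same misleading reads or rare haplotype may underlie their other SNPs. Where the assay simply failed, another site is a fairer bet, but it may still not segregate in your cross. Capture on 190 progeny will probably exceed 5k.

This week, BLAST the 60 genes against the Eucalyptus grandis genome on Phytozome to find introns and close paralogues. That also gives physical positions, so ask your boss whether those would do.

If you need linkage positions, order 30x whole-genome sequencing of both parents with variant calling included. It usually costs several hundred per parent and is much less work than 60 Sanger amplicons, where eucalyptus indels often wreck the traces. Ask for SNPs heterozygous in one parent and homozygous in the other, with 50 bases of unique flank each side and neighbouring variants marked. Anything within a few kb of the gene will serve. Order one per gene and keep a spare on file.

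Genotype 92 progeny plus both parents and two blanks, which should place genes within roughly 5 cM on your existing map. Get quotes now, as assay setup makes the budget tight, and leave a month for redesigns.

Running KASP yourself is sensible if your machine takes 384 wells, making it 15 plates. If the quotes are too high, price multiplex amplicon sequencing with genotype calling included. Save Sanger for the last few stubborn genes.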